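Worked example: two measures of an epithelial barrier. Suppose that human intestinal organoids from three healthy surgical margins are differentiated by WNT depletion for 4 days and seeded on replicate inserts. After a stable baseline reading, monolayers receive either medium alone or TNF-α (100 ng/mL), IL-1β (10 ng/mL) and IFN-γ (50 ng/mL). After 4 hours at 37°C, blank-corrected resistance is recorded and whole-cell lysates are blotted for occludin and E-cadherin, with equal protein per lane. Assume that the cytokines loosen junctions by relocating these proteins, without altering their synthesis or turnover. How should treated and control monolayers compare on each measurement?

The two measurements ask different things of the same cells. Resistance reflects how easily ions cross the monolayer, so it depends on whether junctional proteins are assembled where they can form a seal. A whole-cell blot adds together protein at the junction, elsewhere in the membrane and in endosomes, so moving it between those places leaves the total unchanged.

Four hours is early for cytokine-induced barrier loss, which often develops over a day or more. Since you have stipulated that the junctions loosen, though, the timing limits the size of the drop without changing its direction. Extraction could also matter, because a mild detergent can leave junction-bound occludin in the pellet and make relocation look like an increase. That requires discarding a substantial insoluble fraction, which should not happen with a true whole-cell lysate in SDS.

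You should therefore expect treated monolayers to have lower resistance than controls, perhaps only modestly, while controls stay near baseline. Occludin and E-cadherin bands should be about equally intense in both groups. The results are consistent, because the barrier has weakened without losing protein. Immunofluorescence would show the relocation directly.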